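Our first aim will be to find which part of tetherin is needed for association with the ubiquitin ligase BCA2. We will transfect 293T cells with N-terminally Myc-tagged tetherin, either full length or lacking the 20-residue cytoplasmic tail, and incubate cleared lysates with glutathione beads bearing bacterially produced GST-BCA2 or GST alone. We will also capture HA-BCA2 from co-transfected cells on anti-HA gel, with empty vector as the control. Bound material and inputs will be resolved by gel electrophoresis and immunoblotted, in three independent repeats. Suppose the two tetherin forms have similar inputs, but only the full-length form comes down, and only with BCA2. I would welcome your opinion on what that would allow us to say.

Tetherin's short N-terminal tail is its only cytoplasmic segment, so deleting it could alter trafficking and separate the protein from BCA2 without removing a binding site. That could affect the co-immunoprecipitation, but the GST pull-down offers BCA2 to solubilized tetherin, where cellular location no longer limits access. Similar inputs exclude poor expression, and the GST and vector controls exclude nonspecific sticking. Gross misfolding is unlikely because the membrane anchor and ectodomain sequences are retained.

Agreement between the two assays would let you say that tetherin associates with BCA2 and that its cytoplasmic tail is required. That meets your aim, leaving direct binding and sufficiency of the tail as separate questions.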